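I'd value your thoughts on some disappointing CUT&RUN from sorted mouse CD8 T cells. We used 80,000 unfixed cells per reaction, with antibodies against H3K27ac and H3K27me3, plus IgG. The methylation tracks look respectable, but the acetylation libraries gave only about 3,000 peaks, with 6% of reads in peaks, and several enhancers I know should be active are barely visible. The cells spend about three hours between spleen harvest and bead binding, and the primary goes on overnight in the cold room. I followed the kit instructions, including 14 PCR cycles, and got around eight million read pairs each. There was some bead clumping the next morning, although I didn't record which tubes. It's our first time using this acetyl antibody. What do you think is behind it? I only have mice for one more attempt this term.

The untested H3K27ac antibody is my first suspect. Good H3K27me3 tracks suggest the cells, enzyme and library prep basically work, and many acetyl antibodies that perform well in ChIP do poorly in CUT&RUN. H3K27me3 is a forgiving control, though, so it doesn't exclude milder handling problems.

Next comes loss of acetylation during three hours of preparation and a night unfixed, which methylation would survive. Keep everything cold and add 5 mM sodium butyrate from harvest through the antibody incubation. Magnetic negative selection would shorten the wait, if it gives the population you need.

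Third is cell damage, which the clumping hints at, although some clumping is common. Primary T cells can also be activated by ConA beads, so try nuclei, use the lowest digitonin concentration that permeabilises about 95% of cells, and keep tubes on a nutator instead of inverting them. Eight million pairs and 14 cycles are reasonable, and more sequencing won't fix 6% of reads in peaks.

Look at your existing tracks first. If active promoters such as Actb and Cd8a are also weak, the assay failed. If they're strong, check duplication and try MACS2 against IgG before blaming the chemistry.

Then run a pilot without your remaining mice, using a colleague's spare splenocytes or a line such as EL4. Compare your antibody with one or two monoclonals validated for CUT&RUN, each with and without butyrate, at 80,000 cells and about 0.5 µg antibody. Mimic the three hour delay, and include H3K4me3 and IgG. Read it out by shallow sequencing or library qPCR at two active enhancers and a silent region. Improvement with a different antibody or with butyrate tells you which mattered.

If neither helps, try fixing in 0.1% formaldehyde for one to two minutes. For the real attempt, run duplicates, use 200,000 cells or more if you can, and cryopreserve spare sorted cells so that you have another chance.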